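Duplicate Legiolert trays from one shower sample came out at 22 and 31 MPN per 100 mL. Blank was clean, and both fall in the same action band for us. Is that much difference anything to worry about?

No, that is good agreement for duplicate trays. MPN is a statistical estimate, and at these levels chance alone decides whether a few more organisms land in one portion than the other. Your results differ by only about 0.15 log, and their 95% confidence intervals will overlap widely. With a clean blank and both in the same action band, there is no reason to repeat the test.

Report it as your procedure specifies, which usually means giving the first tray as the result and logging the second as QC. If you combine duplicates, the geometric mean is 26 MPN per 100 mL.

For future pairs, the IDEXX MPN Generator gives confidence limits for a quick comparison. I would only investigate if the intervals failed to overlap, a pair exceeded your own precision limit, or the second tray consistently read higher or lower, and I would start with how well the bottle was mixed before splitting.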